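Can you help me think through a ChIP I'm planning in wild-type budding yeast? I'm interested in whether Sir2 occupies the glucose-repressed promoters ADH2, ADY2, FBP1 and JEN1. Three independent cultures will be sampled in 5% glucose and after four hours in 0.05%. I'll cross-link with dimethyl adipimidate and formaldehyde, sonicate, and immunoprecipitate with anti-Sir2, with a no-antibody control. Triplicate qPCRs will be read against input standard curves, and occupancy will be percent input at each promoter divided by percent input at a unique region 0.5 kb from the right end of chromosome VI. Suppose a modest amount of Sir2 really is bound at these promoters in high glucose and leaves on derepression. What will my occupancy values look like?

Percent input measures how much of a locus comes down with the antibody. Dividing by a second locus corrects for differences in recovery between samples, but it also makes that locus the definition of 1. The ratio reads as enrichment over background only if the reference lacks the protein.

Would this telomeric region recover only background? For Sir2, it will recover far more. A site 0.5 kb from the right end of chromosome VI lies in silent chromatin, where the Sir2/Sir3/Sir4 complex spreads inward from the telomere. It is a standard positive control for Sir2 ChIP.

Your occupancy values will therefore be well below 1 in high glucose, even with real binding, and lower still after derepression if the telomeric signal holds steady. As a rough illustration, suppose the telomere is recovered at 20 times background and a promoter at 3 times. Occupancy would be 0.15, falling to 0.05 when Sir2 leaves. The threefold drop survives, but both values could easily be misread as showing no binding, and neither tells you where background lies. Any change in telomeric Sir2 during four hours in low glucose would also shift all four promoter ratios together, exaggerating or hiding the drop.

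The no-antibody control helps, but it measures sticking to beads and tubes and misses nonspecific recovery by the antibody. Keep the telomere as your positive control, report percent input for every locus, and normalise to a region expected to lack Sir2, such as ACT1. Ideally, confirm the background at each locus in a sir2 deletion strain, particularly since highly transcribed genes can give spurious ChIP signal. Against a suitable unbound reference, your promoters should be modestly above 1 in high glucose and fall towards 1 on derepression.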